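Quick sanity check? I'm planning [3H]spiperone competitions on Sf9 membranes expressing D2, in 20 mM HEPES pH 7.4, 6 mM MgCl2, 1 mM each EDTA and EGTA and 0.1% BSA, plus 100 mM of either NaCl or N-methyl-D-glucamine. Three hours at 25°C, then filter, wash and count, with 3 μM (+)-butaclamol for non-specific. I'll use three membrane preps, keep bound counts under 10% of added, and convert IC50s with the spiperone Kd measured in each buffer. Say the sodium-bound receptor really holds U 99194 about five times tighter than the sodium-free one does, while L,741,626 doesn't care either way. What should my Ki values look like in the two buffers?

Your counts report spiperone left on the receptor, so an IC50 can move because either the competitor's affinity or spiperone's has changed. Using each buffer's own Kd removes the second effect. If sodium did nothing to a competitor, its corrected Ki values should coincide.

Could NMDG itself shift the baseline? As the chloride salt it closely matches the ionic strength of NaCl, and simple competition at the binding site would weaken all the ligands, showing up in the spiperone Kd and L,741,626 Ki. To create or erase your effect, it would have to alter U 99194 binding selectively and severalfold, which is unlikely.

Stray sodium could matter more, but is easily avoided. Titrating HEPES with NaOH and using sodium salts of the chelators could contribute roughly 10 to 15 mM, enough to occupy the sodium site appreciably and compress the shift. Use the free acids with KOH or NMDG base, and neutralise the 100 mM NMDG with HCl.

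With the buffers made that way, expect the U 99194 Ki to be about fivefold lower in NaCl than in NMDG, a pKi increase of about 0.7. It may be slightly less if 100 mM sodium doesn't quite saturate its site. L,741,626 should give essentially the same Ki in both buffers, even if its raw IC50s differ.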